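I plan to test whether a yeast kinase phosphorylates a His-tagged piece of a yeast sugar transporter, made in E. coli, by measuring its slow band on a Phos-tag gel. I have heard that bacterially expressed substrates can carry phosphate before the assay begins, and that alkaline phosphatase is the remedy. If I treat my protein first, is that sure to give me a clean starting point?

No, treatment can leave phosphate behind. A fragment of the plant channel KAT1 comes out of E. coli already phosphorylated despite lacking a kinase domain, and alkaline phosphatase increases its unphosphorylated form. Your transporter may or may not need that help. Run it on a Phos-tag gel with and without phosphatase. If a slow band gives way to the fast form, treat the batch and remove the enzyme before adding kinase. Counting any remaining slow band as product would overstate the reaction, so include a time-zero sample and credit only the increase above it.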